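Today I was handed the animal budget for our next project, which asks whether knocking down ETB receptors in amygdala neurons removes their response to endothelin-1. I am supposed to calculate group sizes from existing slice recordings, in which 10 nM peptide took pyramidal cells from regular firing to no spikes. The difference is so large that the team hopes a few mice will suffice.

An amygdala slice contains contractile vessels, and endothelin-1 at 1 nM or above tightens them enough to upset recordings and extinguish firing. Our huge effect is therefore no measure of neuronal signaling. Using it would make my groups too small. Worse, neuronal knockdown would leave vessels responsive, so both groups might go silent and we could wrongly dismiss ETB.

I need a new pilot before doing any arithmetic. I will request 50, 100 and 200 pM on separate slices, with a large local vessel imaged before and during treatment. We will adopt the top dose that produces neither narrowing nor drift and preserves series resistance within 15% of baseline for half an hour. It should be near 200 pM, though the evidence is slim enough that we must see for ourselves.

At that dose I expect firing to decline only partly. I will base the power calculation on that decline relative to time-matched vehicle, allowing for variation between mice, and specify the same concentration for the knockdown experiment.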